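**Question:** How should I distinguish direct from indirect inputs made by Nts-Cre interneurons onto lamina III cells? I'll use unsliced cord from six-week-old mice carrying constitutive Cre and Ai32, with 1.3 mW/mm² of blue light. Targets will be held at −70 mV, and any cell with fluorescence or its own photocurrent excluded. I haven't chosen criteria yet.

**Best answer:** People often worry about mistaking photocurrent for synaptic current, but your exclusion rule handles that. The harder issue is that you'll judge a synapse by its output without seeing its input. If a trigger sometimes fails to fire the sending cell, those failures get blamed on the connection.

Under your conditions, Nts-Cre cells follow 0.1 Hz but often drop spikes at 2 Hz. Borrowing the high-frequency test from electrical stimulation could therefore make direct inputs look polysynaptic. Calretinin and parvalbumin cells manage 10 Hz in slices under other lighting, but whether cell type, light or preparation explains this is untested.

Your constitutive driver spares you the roughly three-week wait advised after tamoxifen, but you still need to measure spike reliability. Record labelled cells from rest at 0.1, 2 and 10 Hz with your mapping light, noting probability and jitter. Then map at a rate they follow, starting with ten 5 ms pulses at 0.1 Hz. Treat short, invariant latencies as candidates for direct input, and seek confirmation in tetrodotoxin plus 4-aminopyridine.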